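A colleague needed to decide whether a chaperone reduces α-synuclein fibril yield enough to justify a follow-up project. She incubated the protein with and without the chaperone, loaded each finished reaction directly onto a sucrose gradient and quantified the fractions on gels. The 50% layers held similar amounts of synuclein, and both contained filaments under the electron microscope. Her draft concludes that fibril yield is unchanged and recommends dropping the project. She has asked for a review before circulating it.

The recommendation is premature. A chaperone that diverted protein into dense oligomers could leave that bottom band unchanged, and seeing filaments does not establish their mass. She should first spin each reaction in plain buffer at 100,000g for 30 minutes, which pellets fibrils while such oligomers can remain suspended. The yield to compare is 1 minus the ratio of supernatant to total synuclein concentration. Running each supernatant promptly on the gradient then separates monomer from oligomers. Evidence for this overlap rests largely on one γ-synuclein variant, so she should check her pellets and dense fractions by microscopy.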